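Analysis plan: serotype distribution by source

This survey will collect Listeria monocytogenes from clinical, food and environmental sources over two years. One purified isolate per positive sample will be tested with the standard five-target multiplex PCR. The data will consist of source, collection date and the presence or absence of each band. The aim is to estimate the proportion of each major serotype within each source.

Profile and serotype will be separate variables, and all 1/2b profiles will be provisional. Serotype 4b strains of ST782 and some 1/2a strains share that profile because their markers no longer match their antigens. Repeat or in silico PCR will therefore not count as confirmation.

A 1/2b profile will be accepted for isolates independently placed in an established 1/2b clone, such as ST5. Others will be assigned by core-genome multilocus sequence typing against references of known serotype, or by serology with both O and H antisera. Clinical, outbreak, water and wildlife isolates and unfamiliar genotypes will go first.

If funds cannot cover them all, single-colony cultures sampled from every source will be serotyped beside 1/2a, 1/2b and 4b controls, with the test repeated if controls fail. Any 4b or 1/2a result will replace the PCR call and trigger confirmation of the rest. If none appears, PCR will remain the screen, although a sample can miss uncommon clones.

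The misassigned share is not established, so no correction factor will be used. Unverified isolates will be tabulated as "1/2b PCR profile, serotype unconfirmed."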